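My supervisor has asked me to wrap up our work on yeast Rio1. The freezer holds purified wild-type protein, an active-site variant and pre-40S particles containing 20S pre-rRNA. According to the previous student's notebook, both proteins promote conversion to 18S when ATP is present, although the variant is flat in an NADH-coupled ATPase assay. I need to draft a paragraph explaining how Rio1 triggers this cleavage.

What could that flat trace actually exclude? The coupled assay sees ADP only after it leaves the enzyme. A variant that splits ATP once and sits on the products would be invisible, and might still mature its own particle. Human kinase-dead RIOK1 appears to get stuck holding ADP and a phospho-aspartate, though that is a structural inference and our variant needs its own test.

So my priority is total ADP. I'll mix variant-bound particles with limiting alpha-labelled ATP, denature samples at intervals and separate the nucleotides by thin-layer chromatography. Particles without added Rio1 will show the background from other ATPases.

Alongside that, I'll incubate uncleaved particles and each protein for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP, scoring 18S/(18S + 20S). A rise over buffer with AMP-PNP would point to binding as the trigger. No rise would decide nothing, since the analogue may fit badly. I'll check Rio1 retention against a core subunit protein too.

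Today's draft will say that repeated turnover seems unnecessary, with binding and one cleavage both still possible triggers.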